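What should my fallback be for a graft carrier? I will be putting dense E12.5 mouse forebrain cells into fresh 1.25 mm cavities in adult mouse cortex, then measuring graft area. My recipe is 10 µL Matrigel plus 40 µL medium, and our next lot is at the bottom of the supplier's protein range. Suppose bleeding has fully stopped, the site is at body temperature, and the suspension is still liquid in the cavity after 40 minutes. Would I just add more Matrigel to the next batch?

**Best answer:** You would. A low-protein lot that stays liquid in place, with cells present and with time, warmth and bleeding all accounted for, needs more Matrigel.

Extra Matrigel becomes a liability when the suspension already sets and someone wants it firmer anyway. In that circumstance, going from your 1:4 to 1:3 or 1:2 often brings gaps at the host border and less predictable graft sizes. That pattern varies among labs and deserves a check on one's own material. But you are describing a mix that never gels, so that caution doesn't apply.

Get the protein concentration from the lot certificate. The concentration in your carrier is the stock concentration multiplied by the Matrigel fraction, currently one fifth. If you have a previous lot that set properly, a sensible first adjustment is:

New fraction = old fraction × old stock concentration ÷ new stock concentration.

Keep cell density and delivered volume the same, work cold, and allow 10–30 minutes in the cavity. Raise the Matrigel share until the suspension sets reliably there, and use that recipe for the lot.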